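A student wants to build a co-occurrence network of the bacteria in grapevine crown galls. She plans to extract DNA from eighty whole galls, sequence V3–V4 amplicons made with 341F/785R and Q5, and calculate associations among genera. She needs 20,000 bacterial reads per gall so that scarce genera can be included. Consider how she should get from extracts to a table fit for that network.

Her most important step is to swap 785R for a primer that ends on a base shared by bacteria but different in chloroplast.

**1. Why does the network depend on this swap, and how should she choose the primer?**

Standard primers return almost entirely host reads from galls, so many zeros in her table would reflect shallow sampling. A single 3′-terminal mismatch removes nearly all chloroplast reads, though mitochondria keep amplifying. She should find the position by aligning primers with the vine's organelle small-subunit rRNA genes, then check SILVA, permitting five mismatches at most and none in the last five bases. Predicted losses include nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those are her targets, standard primers are preferable.

**2. Can she keep Q5?**

Yes, provided she orders one phosphorothioate bond between the primer's last two bases. Q5 can otherwise trim away the mismatch and restore amplification. Non-proofreading Taq is the alternative. Both measures work on other templates, while their value for chloroplast is unsettled. The grapevine effect is known only with proofreading NEBNext High-Fidelity mix and a seemingly unprotected primer, which remains unexplained. Cycling should suit her enzyme. For that NEBNext mix, 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute are workable.

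**3. How many reads should she buy?**

Labs get differing results, so she needs her own pilot. She should sequence about three extracts and a blank with both pairs, using the same enzyme and program, and count bacterial, chloroplast and mitochondrial reads separately. Persistent chloroplast calls for rechecking mismatch, protection and polymerase. If either organelle still restricts depth, she can try C3-spacer blockers against its rRNA gene, at or above the 16S primer concentration, though success varies.

Once chloroplast is suppressed, about a third to nine-tenths of reads should be bacterial. She should divide 20,000 by her lowest pilot fraction. If that were 0.4, she would order enough for 50,000 usable reads per gall.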